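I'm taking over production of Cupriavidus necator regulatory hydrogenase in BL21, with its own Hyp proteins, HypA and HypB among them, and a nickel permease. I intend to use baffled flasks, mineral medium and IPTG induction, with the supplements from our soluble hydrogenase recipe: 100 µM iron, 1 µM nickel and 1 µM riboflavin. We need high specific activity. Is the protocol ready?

Those supplement levels are crossing to a different enzyme, medium and induction method all at once. What saturates one system can leave another short, even when the products are close relatives.

For nickel, that could happen here. The soluble enzyme in M9 autoinduction needs only about 1 µM, and at 25–100 µM it either gains nothing or loses activity. But the regulatory enzyme can gain activity up to 100 µM, permease notwithstanding. I might purify underactive protein and accept it as normal.

The labs' disagreement has no known cause, and the higher figure is thinly supported, so simply swapping numbers won't do. I'll add a pilot at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, three cultures each, following specific activity and growth, which will probably suffer at the top. The protocol gets the smallest dose that delivers peak activity.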